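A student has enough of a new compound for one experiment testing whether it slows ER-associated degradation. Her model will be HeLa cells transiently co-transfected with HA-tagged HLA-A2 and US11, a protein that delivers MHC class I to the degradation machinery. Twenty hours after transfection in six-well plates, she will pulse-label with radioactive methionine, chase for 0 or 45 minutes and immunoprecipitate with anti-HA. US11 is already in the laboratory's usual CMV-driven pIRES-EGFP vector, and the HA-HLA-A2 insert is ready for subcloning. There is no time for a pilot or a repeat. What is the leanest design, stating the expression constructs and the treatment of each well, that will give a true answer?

A compound can only be seen to slow degradation if most of the labelled protein would otherwise disappear. The first thing to consider is therefore the balance between US11 and its substrate. It would be convenient to put HLA-A2 into the same CMV vector, but transfected cells could then make heavy chain faster than US11 and its cellular partners can remove it. Much of the band would survive even without drug, and a working inhibitor would look inactive. A weaker promoter reduces this risk, and radioactive labelling should still give enough signal.

The tag matters too. US11 relies on the cytoplasmic tail of the heavy chain for efficient degradation, so HA belongs just after the signal peptide. HeLa's own class I molecules will not confuse the measurement, because anti-HA ignores them. Plasmids mixed together mostly enter the same cells, and sharing one mixture between wells keeps them comparable.

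Next comes timing. US11 can act within minutes, so 45 minutes is ample, but some protein will be lost during labelling itself. A short pulse preserves a starting band. The compound might strengthen that band by protecting it, or weaken it by reducing translation, so each treatment needs its own zero.

Finally, a pair of wells without US11 shows that any loss really comes from this pathway. A proteasome inhibitor adds little, since that pair already shows what stable heavy chain looks like.

Keep US11 in CMV-pIRES-EGFP, in plasmid excess, and express N-terminally tagged HA-HLA-A2 from a weaker promoter, PGK. Transfect six wells with HLA-A2: two with empty vector and solvent, two with US11 and solvent, and two with US11 and compound. Treat from methionine starvation onwards, pulse for ten minutes, and harvest each pair at 0 and 45 minutes. Saturation is only a risk, but I am fairly confident this avoids it.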